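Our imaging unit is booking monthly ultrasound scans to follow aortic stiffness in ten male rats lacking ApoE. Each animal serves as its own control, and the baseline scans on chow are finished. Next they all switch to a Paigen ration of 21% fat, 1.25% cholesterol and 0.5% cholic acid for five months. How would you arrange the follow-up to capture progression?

Keep scanning on chow, and switch only to a milder ration that a few spare knockouts have survived for at least four weeks under twice-daily observation. Your proposed ration could leave no animals for the first monthly scan. Rats without ApoE can all succumb within fourteen days, with little warning and probably from edema of the lungs, despite normal rats tolerating months of it. Reports from different laboratories conflict, which makes checking your own line essential. After any switch, scan monthly and continue watching respiration, because a successful pilot cannot exclude later deaths.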